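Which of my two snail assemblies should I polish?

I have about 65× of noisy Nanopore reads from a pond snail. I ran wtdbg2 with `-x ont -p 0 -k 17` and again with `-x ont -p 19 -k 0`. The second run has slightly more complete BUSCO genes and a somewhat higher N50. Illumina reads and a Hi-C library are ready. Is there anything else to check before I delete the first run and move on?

Best answer: Check which genes each run found. Your first run used ordinary k-mers and your second used homopolymer-compressed ones. These probably detect different overlaps, so the drafts can miss different genes and break in different places. Totals hide this, and a merge may beat both.

From identically configured BUSCO runs, count the identifiers complete only in the weaker draft. Divide by the number of genes searched for a rough ceiling on your gain. Then align the drafts and look for contigs that span the other's breaks. If the weaker one offers neither genes nor joins, delete it.

Otherwise, run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. Compare all three at the same polishing stage. Keep the merge if completeness and contiguity rise, duplication barely changes and the size stays plausible. N50 alone will not do, since false joins raise it too. Then polish, purge haplotigs and scaffold.

The evidence for this is thin, so let that comparison decide for your snail.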